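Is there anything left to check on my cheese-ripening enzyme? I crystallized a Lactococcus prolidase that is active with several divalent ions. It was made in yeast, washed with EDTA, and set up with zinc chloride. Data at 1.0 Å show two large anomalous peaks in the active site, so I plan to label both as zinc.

Those peaks could equally be manganese, because metal acquired during expression can withstand EDTA and added zinc. Whether yours did needs testing before final refinement. Measure one crystal at 0.98 and 1.305 Å, on opposite sides of zinc's absorption edge, and calculate anomalous maps to the same resolution. Zinc loses roughly 80% of its signal at 1.305 Å, whereas manganese and several neighboring metals gain signal. Then name the element by X-ray fluorescence, after back-soaking away free zinc. Manganese emits at 5.90 keV and zinc at 8.64 keV.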